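Many laboratory procedures have a point beyond which more effort buys less product. Microbiologists meet it when they use donor bacteria to pass gene-editing DNA to other cells. Crowd in too many donors, and recipients can die from repeated mating, leaving fewer edited cells. A protective gene that limits mating, dispensable under mild conditions, then becomes valuable. In general, whether a safeguard can be omitted depends on how hard the process is driven.

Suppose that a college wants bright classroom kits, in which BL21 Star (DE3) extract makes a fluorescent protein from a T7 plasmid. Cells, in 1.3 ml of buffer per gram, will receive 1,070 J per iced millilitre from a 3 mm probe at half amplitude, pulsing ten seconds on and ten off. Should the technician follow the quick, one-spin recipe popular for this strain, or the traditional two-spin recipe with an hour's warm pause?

Sound energy is the counterpart of the donor crowd, and the warm pause, called run-off, is the safeguard up for omission. The quick recipe works at about 540 joules per millilitre. These cells will get twice that, which weakens the extract, so the shortcut would mean dimmer kits.

The resemblance stops short of mechanism. Run-off restores activity after the damage, possibly by helping to remove debris and nucleic acids. Evidence for the rescue is limited, and it may not be complete.

At this energy, the traditional recipe is the better choice, even for BL21 Star and a T7 template. The technician should add the reducing agent DTT to 3 mM, and spin cold at 12,000 × g for ten minutes. The liquid then gets an hour at 37°C and a second spin before flash-freezing. To use the quick recipe, first halve the energy.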